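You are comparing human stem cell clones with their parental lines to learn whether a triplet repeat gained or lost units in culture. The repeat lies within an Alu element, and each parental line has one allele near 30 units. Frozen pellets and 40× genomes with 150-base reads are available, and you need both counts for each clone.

The usual approach is to run ExpansionHunter or HipSTR, but at such repeats they can miscall most samples carrying longer alleles, probably because few reads span them. Missed alleles can look like clean homozygotes. Instead, amplify from unique flanks and sequence every clone and parent deeply with long reads, reserving the genomes for SNP haplotypes. Use one basecalling model throughout, since switching can mimic a length change at any depth. Accuracy varies with locus and setup, so check a subset by capillary fragment analysis before reporting exact counts.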